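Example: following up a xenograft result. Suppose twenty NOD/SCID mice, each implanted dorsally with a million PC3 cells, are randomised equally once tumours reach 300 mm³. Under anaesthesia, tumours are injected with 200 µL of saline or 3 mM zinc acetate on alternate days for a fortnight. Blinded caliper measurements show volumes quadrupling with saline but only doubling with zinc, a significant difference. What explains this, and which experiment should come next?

Injecting 200 µL into a 300 mm³ tumour can cause pressure damage, leakage and swelling, and repeated anaesthesia adds stress. Both groups receive the same procedure, however, so it cannot by itself explain a twofold difference in final volume. The saline tumours also grew vigorously despite it.

The solutions differ in acetate as well as zinc, but 6 mM acetate is readily metabolised, and the slight acidity should be quickly buffered. Provided the zinc is made up in saline, tonicity is essentially matched. By contrast, each injection delivers 0.6 µmol of zinc, roughly 1 to 2 mM across the starting tumour before leakage and protein binding. That is well above the tens to hundreds of micromolar that typically injure cultured cells.

The likeliest explanation is that zinc locally kills PC3 cells or slows their division, plausibly through mitochondrial injury. This does not establish selectivity for prostate cancer. The next experiment should repeat the treatment across several zinc doses, with an isotonic, pH-matched sodium acetate control, and collect tumours early and at a fortnight. Tumour weight, zinc content, cleaved caspase-3, Ki-67 and histology would distinguish apoptosis, growth arrest and necrosis around the needle track, while adjacent normal tissue would show whether an effective dose spares healthy cells.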